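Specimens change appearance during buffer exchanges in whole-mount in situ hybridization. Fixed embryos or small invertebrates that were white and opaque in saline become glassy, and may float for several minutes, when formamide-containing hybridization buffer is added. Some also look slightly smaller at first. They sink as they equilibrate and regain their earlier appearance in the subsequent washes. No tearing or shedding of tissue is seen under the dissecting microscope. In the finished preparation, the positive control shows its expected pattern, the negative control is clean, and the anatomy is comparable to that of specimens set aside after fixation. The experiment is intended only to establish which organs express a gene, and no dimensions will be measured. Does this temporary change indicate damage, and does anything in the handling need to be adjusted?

No, this is normal, and the protocol needs no adjustment. Formamide buffer has a higher refractive index than saline, so the tissue scatters less light and looks glassy. It is also denser, so specimens float until it soaks in, and they shrink briefly because water leaves faster than formamide enters. The recovery in the washes, preserved anatomy and good controls mean you can go ahead and score which organs express the gene.

The only practical risk is losing specimens while they are hard to see:

- Let them sink before removing buffer, and leave enough behind to keep them covered.
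- Pipette against a dark background with side lighting, and collect the used buffer in a dish so that you can rescue any strays.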